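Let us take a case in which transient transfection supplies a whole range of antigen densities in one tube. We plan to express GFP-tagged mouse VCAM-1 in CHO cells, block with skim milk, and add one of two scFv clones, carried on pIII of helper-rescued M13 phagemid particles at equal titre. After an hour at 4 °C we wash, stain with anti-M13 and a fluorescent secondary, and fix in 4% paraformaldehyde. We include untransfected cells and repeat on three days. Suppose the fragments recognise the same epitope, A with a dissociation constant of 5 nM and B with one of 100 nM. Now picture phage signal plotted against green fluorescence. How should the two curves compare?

Let's follow a phage into the tube. Even 10^12 particles per mL is only about 2 nM, and with ordinary helper rescue most carry no scFv, while those that do usually carry one. We are therefore probably below both dissociation constants. During the cold hour, internalisation is minimal and binding rises with antigen density, with A favoured by up to about twentyfold.

Now we wash, and our phage must hold on through two staining steps before fixation. If we assume a rough association rate of 10^5 per molar per second, A has a half-life of about 20 minutes and B about one minute. Cold and rebinding may lengthen both, but B should lose much more. We are measuring retention as well as initial binding, which widens the gap in A's favour.

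Could the carrier undo that? Equal titre does not guarantee equal display, and clones can differ severalfold. However, B would need roughly twenty times more display just to match A before washing, and we have no reason to expect that. Rare particles with two fragments, or phages cross-linked by the staining antibodies, could also cling to antigen-rich cells. That may narrow the gap at the bright end, but is unlikely to reverse it with mostly monovalent display.

So we draw A leaving the untransfected baseline at lower GFP and climbing more steeply, perhaps flattening if phage supply or surface space becomes limiting. We draw B below it and to the right, close to background on dim cells and rising mainly on the brightest, possibly only weakly. We should be able to rank A above B at matched GFP, but we should not read the separation as a measurement of the twentyfold affinity ratio.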